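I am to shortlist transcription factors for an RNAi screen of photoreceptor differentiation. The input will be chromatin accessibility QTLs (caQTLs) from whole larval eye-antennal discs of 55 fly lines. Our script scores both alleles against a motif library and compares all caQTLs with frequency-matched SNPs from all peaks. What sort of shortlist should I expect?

Each motif gets one score, yet the material contains several populations doing different things. Whenever a summary spans responsive and unresponsive parts, it understates the responsive one. I remember this from bacterial heat measurements: a single growth rate can make a toxic additive seem harmless, because it blends parameters that shift in compensating ways and ignores more sensitive later phases.

My responsive part would be the regions open in photoreceptors. Everything else contributes caQTLs with other causes, plus motif matches that a photoreceptor factor never uses. So I expect a short list led by factors active throughout the disc. The regulators we actually want could be missing, and would never be screened. Frequency matching won't rescue them.

I should test disruption separately within each cell type's accessible regions. An independent single-cell ATAC atlas of discs at this stage can define them, and topic modelling suits the gradual differentiation. For each region set, I'll take the caQTLs inside it and the tested, non-associated SNPs inside it. If I restricted only the caQTLs, ordinary photoreceptor motif content would masquerade as a genetic effect. Then I'll run Fisher's exact tests, correct across all motifs and sets, and build the shortlist from the photoreceptor hits, with the pooled results alongside.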